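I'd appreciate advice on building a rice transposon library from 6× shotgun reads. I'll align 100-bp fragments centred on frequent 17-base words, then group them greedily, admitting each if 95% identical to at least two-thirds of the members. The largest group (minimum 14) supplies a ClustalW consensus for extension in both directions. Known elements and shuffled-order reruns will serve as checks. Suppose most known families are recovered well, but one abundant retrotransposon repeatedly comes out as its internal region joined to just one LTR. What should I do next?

An error that survives shuffling probably comes from the element's structure, so I would work back to where extension meets an LTR. The two LTRs are identical at insertion and often remain more than 95% alike, so 100-bp fragments from both fall into the same group. At the end of that merged LTR, some reads continue into the internal region and others into unrelated genomic flanks. The assembler can then stop, or meet sequence it has already used, leaving one LTR attached to the interior. Every rerun faces the same ambiguity, and a similarity check against known elements can still look excellent.

The two-thirds admission rule could also truncate a consensus, but it would have to push the largest group below 14 or switch it to another subfamily. An abundant family should have ample depth, and a threshold effect would hardly remove exactly one LTR each time while sparing most other families. I would not retune it. A real one-LTR family is also unlikely, because retrotransposition needs both ends, and recombination between LTRs normally leaves a solo LTR without the interior.

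Your next step is to map the original reads to both ends of the internal region. Look for reads joining the LTR's end to the primer-binding site, and others joining the polypurine tract to the start of that same LTR. If both junctions are well supported, as I expect, place the LTR at both ends, or store LTR and interior as separate linked entries for masking. Record the correction, check the other LTR families for the same collapse, and keep the pipeline.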